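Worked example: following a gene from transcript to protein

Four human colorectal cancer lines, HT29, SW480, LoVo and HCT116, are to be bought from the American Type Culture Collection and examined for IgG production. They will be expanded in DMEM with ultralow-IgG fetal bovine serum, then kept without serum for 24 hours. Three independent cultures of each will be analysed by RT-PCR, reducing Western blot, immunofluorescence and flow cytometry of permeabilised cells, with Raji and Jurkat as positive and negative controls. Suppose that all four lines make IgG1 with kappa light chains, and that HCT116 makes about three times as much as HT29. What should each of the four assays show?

I first wonder whether the signal could belong to the wrong cells. Misidentification would require a mix-up or substantial overgrowth, which is unlikely with freshly purchased, authenticated stocks. Bovine IgG is another possible source, but ultralow-IgG serum, a serum-free day and human-specific antibodies leave little room for it, and it cannot produce human transcripts. My one reservation is Raji, which predominantly makes IgM, so I would trust it more for kappa than for gamma.

I therefore expect RT-PCR to give gamma-1 and kappa products in all four lines. HCT116 should be stronger than HT29 if the difference is transcriptional, although endpoint bands will not measure the ratio. The reducing blot should show heavy chain near 50 to 55 kDa and light chain near 25 kDa, with roughly three times the normalised signal in HCT116, assuming similar secretion and turnover. Immunofluorescence should show mainly cytoplasmic staining for both chains, brighter in HCT116. Flow cytometry should shift all four lines above their isotype controls, with background-subtracted intensity roughly threefold higher in HCT116 than HT29, though not necessarily three times as many positive cells. Jurkat should be negative throughout, and I cannot rank SW480 or LoVo from the information given.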